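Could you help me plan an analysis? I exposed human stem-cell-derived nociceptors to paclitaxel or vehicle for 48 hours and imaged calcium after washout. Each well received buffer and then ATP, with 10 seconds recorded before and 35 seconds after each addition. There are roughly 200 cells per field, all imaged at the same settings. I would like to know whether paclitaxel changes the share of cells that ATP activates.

Each trace combines optical noise, any reaction to moving liquid, and any reaction to what the liquid contains. Buffer normally reveals only noise. If paclitaxel makes cells mechanically excitable, however, buffer evokes real transients, and a threshold built from them climbs high enough to hide ATP responders.

I would proceed this way.

1. Check recovery between additions, then subtract the preceding baseline from each smoothed peak.
2. Before comparing groups, choose one limit, C, above the pooled buffer noise of vehicle wells and below unmistakable ATP responses.
3. Score ATP responses against **the well's buffer mean + 3 SD or C, whichever is lower**. This matters most.
4. Score buffer responses against C alone, and report that percentage as mechanical sensitivity.
5. Because ATP delivery also disturbs cells, compare the buffer-negative subset too, and verify specificity with a receptor antagonist.

This rule has had little testing across culture systems, so vary C and see whether the answer holds. It needs reasonable separation between noise and signal, and technically noisy wells can yield false positives.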